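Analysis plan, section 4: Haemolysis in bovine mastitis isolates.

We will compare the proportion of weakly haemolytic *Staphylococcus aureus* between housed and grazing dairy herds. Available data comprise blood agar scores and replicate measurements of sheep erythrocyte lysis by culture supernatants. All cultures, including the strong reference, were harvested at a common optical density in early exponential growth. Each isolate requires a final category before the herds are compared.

Assigning categories now could inflate the weak proportion by including isolates that become strongly haemolytic only in denser cultures. This happens in *Brachyspira hyodysenteriae*, and its extent in our collection is unknown.

We will therefore retest every apparently weak isolate at early and later densities chosen from pilot growth curves, with matched strong and weak controls at each. Only isolates clearly below the strong reference at both will count as weak. Those that catch up will count as strong in capacity and be flagged as density dependent. Those lacking a later measurement will remain unresolved.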